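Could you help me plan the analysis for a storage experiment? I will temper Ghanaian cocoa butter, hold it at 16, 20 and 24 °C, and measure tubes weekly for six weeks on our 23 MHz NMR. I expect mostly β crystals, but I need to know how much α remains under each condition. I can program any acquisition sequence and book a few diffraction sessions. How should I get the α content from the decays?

Plan on fitting restricted distributions to a combined free induction decay (FID) and CPMG measurement. The standard three-term FID fit, with a single sinc fixed at 0.2 µs⁻¹, would tell you that about a fifth of your signal is α even in tubes where diffraction finds none. If a warm tube falls to around one-third solids, it could even get the main form wrong.

1. Collect roughly 100 µs of FID, then enough echoes to follow the liquid signal to its end.
2. Represent α by 20 curves exp[−½(t/T)²], with T evenly spaced over 11–13 µs.
3. Represent β/β′ by 40 curves exp[−½(Bt)²]·sin(At)/(At), with A evenly spaced over 0.145–0.190 µs⁻¹.
4. Add exp(−t/T) curves in three groups of 100, logarithmically spaced. Use 17–45 µs for more β/β′, 50 µs–2 ms for semisolid and 2 ms–1.2 s for liquid.
5. Tune B on your decays from about 0.06 µs⁻¹, then lock it. Fit each whole decay, varying only the amplitudes and allowing none below zero.
6. Total each class, counting both β/β′ groups together, and divide by the overall amplitude.

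Why the standard fit invents α is unsettled. A lone sinc may be too inflexible, leaving the α Gaussian to take up what it misses. Alternatively, its constants may just be poorly chosen. An improvement with distributions would not separate those explanations, because both the flexibility and the constants change. Your plan is the same either way, since this procedure removes most of the spurious α.

That benefit is known for just one cocoa butter and one 23 MHz instrument at 0–25 °C, and it disappears in α-rich material. Read your fractions as semi-quantitative, and spend your diffraction sessions on any tubes whose apparent α would change your storage recommendation.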